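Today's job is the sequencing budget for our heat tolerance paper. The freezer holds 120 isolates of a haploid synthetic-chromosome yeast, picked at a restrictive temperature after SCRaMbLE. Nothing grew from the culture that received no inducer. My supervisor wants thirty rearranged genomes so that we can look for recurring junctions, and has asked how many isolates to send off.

Ordering thirty would assume that every survivor is rearranged. The empty control only ties growth to the treatment. Within the treated flask, recombination harms cells and gives escapers an advantage. If only a third are rearranged, thirty genomes would buy about ten useful ones. That proportion is a loose guide from limited ethanol evidence, so I need a pilot.

I will draw isolates at random, amplify across their loxPsym sites, and sequence some that look normal, checking coverage and split reads. With p as the PCR-positive share and q as the rearranged share of sequenced negatives, my estimate is f = p + (1 − p)q. Unscreened submissions would then number about 30/f. I will quote a range and the counts, since q will be imprecise.

If the freezer falls short, I will reselect with a Cre-invertible Ura+ to Leu+ reporter, demanding growth without leucine at the restrictive temperature. That should enrich strongly, though the new batch will need its own f. Any recurring junction must still be rebuilt in the parent before we call it causal.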